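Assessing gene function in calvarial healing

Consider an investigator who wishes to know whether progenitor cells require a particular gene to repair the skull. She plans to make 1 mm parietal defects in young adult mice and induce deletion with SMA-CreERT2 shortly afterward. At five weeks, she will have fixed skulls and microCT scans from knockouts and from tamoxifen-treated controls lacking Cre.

The customary readout, one microCT volume per defect, can miss a real knockout effect. This driver reaches the outer surface and leading edge but scarcely labels the dural surface, which carries some three-fifths of the new bone.

The investigator should therefore stain sagittal sections through the defect center and measure three areas of new bone: over the old outer cortex, past the cut edge and under the old inner cortex. Genotypes are compared for each area separately, and the gene's role is judged from the outer and edge results.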